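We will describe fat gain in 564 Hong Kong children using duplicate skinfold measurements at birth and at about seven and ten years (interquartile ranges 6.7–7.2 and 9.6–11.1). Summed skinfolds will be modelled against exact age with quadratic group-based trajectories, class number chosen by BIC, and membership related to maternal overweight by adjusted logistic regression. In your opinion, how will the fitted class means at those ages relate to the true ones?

I picture one child passing through this study. At birth she has a thin layer of fat and some extra tissue water, which she sheds over the first days. She fattens quickly through infancy, slims through the preschool years and then begins gaining again, all unobserved. At about seven the callipers find her rising gently, and at about ten she may be entering puberty. Neither a wait in the clinic nor a few seconds of pinching changes her fat, so each visit captures the state of interest.

My first concern is whether a seven-year gap followed by a three-year gap bends the fit. A quadratic has three coefficients, and there are three clusters of ages, so each class curve is free to pass through essentially all three means, however they are spaced. Missing the infant peak costs it nothing at the visits.

The spread of ages could matter if the curve had the wrong local slope. But her exact age enters the model, and the middle half of the children span only half a year at the second visit and a year and a half at the third. Even a slope wrong by roughly 1 mm a year would give errors under a millimetre for them, largely cancelling on either side of the visit's centre. That is small against sums of a few tens of millimetres.

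I also wonder whether she lands in the right class. Overlapping classes or skewed skinfolds can shift the estimated means, particularly for a small upper class, but this has little to do with visit spacing, and posterior probabilities and residuals will help reveal it.

I expect the fitted class means at birth, seven and ten to lie close to the true ones, with no material distortion from the schedule and the most uncertainty in the smallest class. I would not read the curve between birth and seven as her real path, or extend it beyond the observed ages.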